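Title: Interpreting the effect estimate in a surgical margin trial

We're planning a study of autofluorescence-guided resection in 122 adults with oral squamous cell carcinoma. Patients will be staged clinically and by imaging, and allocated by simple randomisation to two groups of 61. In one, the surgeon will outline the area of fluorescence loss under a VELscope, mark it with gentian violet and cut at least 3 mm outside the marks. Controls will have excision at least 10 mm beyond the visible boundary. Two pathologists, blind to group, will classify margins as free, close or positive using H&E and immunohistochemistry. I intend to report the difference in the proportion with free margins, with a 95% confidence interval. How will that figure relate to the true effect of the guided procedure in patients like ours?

Let's start with what could separate the groups apart from the surgery. We might, by chance, put more advanced or awkwardly sited tumours in one arm. With 61 per group, a common characteristic will typically differ by roughly nine percentage points. If it lowers the chance of free margins by twenty points, our estimate moves by only about two. That shift is equally likely in either direction, and the confidence interval already allows for it.

Next we might wonder whether 3 mm against 10 mm is a fair comparison. Those distances start from different boundaries, so the guided cut will be wider where fluorescence loss extends more than about 7 mm beyond the visible tumour, and narrower elsewhere. But that is part of the procedure we are testing, so any consequence belongs to its true effect.

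We can therefore treat the difference as an unbiased estimate of how this guided procedure changes the free-margin rate relative to conventional excision in patients like ours. It will miss the true value by sampling error, with intervals constructed this way covering the truth about 95% of the time. For free-margin rates around 70 to 80%, we should expect roughly 15 percentage points on either side.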